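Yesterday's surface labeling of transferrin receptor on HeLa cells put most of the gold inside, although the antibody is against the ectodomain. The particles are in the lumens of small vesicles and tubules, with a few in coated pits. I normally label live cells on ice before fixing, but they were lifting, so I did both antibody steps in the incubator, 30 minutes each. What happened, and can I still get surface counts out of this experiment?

The cells endocytosed your label. At 37 °C, transferrin receptor internalizes within minutes, and its ectodomain then faces the lumen of endosomes and recycling tubules, exactly where your gold is. You cannot recover reliable surface counts, because receptors were entering and returning throughout that hour. Gold still on the surface shows where some receptors were, but not their original density.

For the repeat, I would fix first, which also solves the lifting.

1. Grow the cells to about 70% confluence on fibronectin or poly-L-lysine, and rinse gently with warm PBS containing calcium and magnesium.

2. Fix in 4% paraformaldehyde for 15 to 20 minutes, adding 0.05% glutaraldehyde if the epitope tolerates it, to limit antibody-induced clustering.

3. Quench in 50 mM glycine for 10 minutes and block in 1% BSA for 30, with no detergent at any stage.

4. Apply primary and gold for 45 to 60 minutes each at room temperature, washing after each, then postfix in 2% glutaraldehyde.

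5. Count gold per micrometer of membrane in about 20 randomly chosen cells, alongside a no-primary control. Labeled vesicles just beneath the surface may be pits that open outside the section.

Check by immunofluorescence beforehand that the antibody binds fixed cells. If it doesn't, return to live labeling on ice with coated dishes, keeping every solution cold until fixation.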